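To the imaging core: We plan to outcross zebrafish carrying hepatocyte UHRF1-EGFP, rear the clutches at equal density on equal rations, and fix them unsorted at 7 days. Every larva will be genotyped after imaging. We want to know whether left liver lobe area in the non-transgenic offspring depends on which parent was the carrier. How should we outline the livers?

Unequal feeding is the usual concern between clutches, but your matched rearing covers that.

A subtler issue is that some animals have a diseased organ, and sick cells can lose the signal used to find them. Cultured cells dying of a fluorescent reporter virus, for example, go dark and get scored as uninfected. Likewise, UHRF1-overexpressing livers lose the standard streptavidin stain by 7 days, and would look falsely small.

That may well happen in your tubes. To bias the answer, however, those livers would have to enter the comparison, and both your groups consist of non-transgenic fish.

Use the standard stain. Block in 3% BSA for 90 minutes, incubate overnight at 4°C in 1:500 Cy3-streptavidin, and trace the left lobe, excluding gut and yolk.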